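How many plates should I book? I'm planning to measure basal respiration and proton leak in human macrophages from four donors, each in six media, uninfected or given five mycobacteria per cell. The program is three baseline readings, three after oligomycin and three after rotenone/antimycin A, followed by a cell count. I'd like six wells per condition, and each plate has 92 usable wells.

The count depends on whether each well can supply its own background, since a closing measurement can be distorted by whatever preceded it. In a full stress test at your bacterial load, FCCP and then rotenone/antimycin A can leave oxygen consumption higher than it began, probably because of an oxidative burst. Subtraction then gives negative basal respiration and leak, so matched wells without FCCP are needed.

Your program contains no FCCP, however, so every well already provides the appropriate non-mitochondrial rate. Subtract it from the last baseline and the oligomycin minimum as usual. Twelve conditions at six wells each take 72 wells, so book four plates, one per donor.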